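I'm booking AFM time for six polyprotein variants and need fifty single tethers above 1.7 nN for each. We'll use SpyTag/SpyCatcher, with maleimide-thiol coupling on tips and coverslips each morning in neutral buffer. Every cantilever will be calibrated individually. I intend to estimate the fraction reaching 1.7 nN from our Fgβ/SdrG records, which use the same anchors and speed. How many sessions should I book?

Variation between cantilevers is the familiar concern in a campaign like this, but individual calibration takes care of it.

The shakier part is forecasting the performance of single-use links from records of reused ones. When loading itself improves a component, the best results in a long run tend to come from the veterans. A procedure that destroys each component on first use never builds up that population.

Your records' high-force tail probably comes from anchors already stretched many times, particularly on the tip. It is therefore likely to overstate your covalent yield, and you could finish the booking with hardly any qualifying tethers.

With maleimide-thiol anchors, covalent pickup can reach lower maximum forces than a strong reversible handle. The likely explanation is that repeated pulls trigger ring hydrolysis and strengthen the adducts, whereas your tethers will be broken while still ring-closed. There is no general correction factor, so book a pilot on one variant first, using several tips.

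Count the fingerprinted single tethers that exceed 1.7 nN per session, at your intended loading rate. Divide the 300 you need by that yield, and add a margin for differences between variants. If the yield is near zero, extra sessions are a poor remedy. Return to Fgβ/SdrG, or validate mild alkaline hydrolysis of both anchors and repeat the pilot before fixing the schedule.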